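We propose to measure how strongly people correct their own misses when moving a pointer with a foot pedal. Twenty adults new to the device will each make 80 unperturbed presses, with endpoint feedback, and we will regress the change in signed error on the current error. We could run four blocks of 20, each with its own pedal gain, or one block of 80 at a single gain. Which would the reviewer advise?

Either design would fit one slope to two activities, discovering what the device does and adjusting movements once that is known. A summary of parts that behave differently may describe neither. Under alternating current stimulation of the cerebellum, for instance, a thalamic neuron can fire at two opposite points in the cycle, and averaging these makes a tightly locked cell look unresponsive.

Here the parts would not cancel. In cursor tasks, the large, one-sided errors of initial learning dominate the regression and lower the rate. I suspect that a pedal does the same, so four gains could mean measuring acquisition four times.

I recommend the single block, with the rate estimated only from each person's steady state. Fit a robust mean to the last ten signed errors and record the width of its 95% confidence interval. Add earlier trials one at a time, refitting back to the first, and keep the window with the narrowest interval. Check that its errors are flat and near zero, then run a robust regression there, with an intercept, and report the negative of the slope. In a pilot, a lower rate from all 80 presses would confirm my suspicion.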